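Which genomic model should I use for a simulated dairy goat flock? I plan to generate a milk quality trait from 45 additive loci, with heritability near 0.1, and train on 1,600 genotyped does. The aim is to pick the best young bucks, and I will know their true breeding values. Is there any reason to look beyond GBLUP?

Yes, your small number of loci makes a tuned random forest worth including. In simulated pig-like populations it beats GBLUP at roughly 50 additive QTL, particularly with 1,000–2,000 training animals and heritability around 0.1, although the lead is gone by 100 QTL. Your goats are a close case. Tune on one replicate, fit both models to the same fresh replicates, and correlate predictions with the bucks' true values. If the forest's average paired gain exceeds sampling error, choose your bucks with it. If it does not, keep GBLUP.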